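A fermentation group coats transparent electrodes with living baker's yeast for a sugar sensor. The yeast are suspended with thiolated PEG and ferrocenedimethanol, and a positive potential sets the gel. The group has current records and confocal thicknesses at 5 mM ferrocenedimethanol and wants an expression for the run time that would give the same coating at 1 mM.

Charge, Q = ∫I dt, counts every mediator oxidation. Oxidized mediator crosslinks thiols, but cells probably reduce some, returning it to carry current again. Qualitatively, then:

crosslinking rate ∝ oxidant supply rate − competing consumption rate.

Dilution lowers supply. As the difference approaches zero, time adds charge but hardly any gel, so a matching run time may not exist. Choose concentration first: with yeast present, test 0.5–5 mM for 10–120 s, plotting thickness against charge for each concentration. Adjust time only where thickness clearly rises. The approximate 2 mM threshold for E. coli may differ for yeast.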